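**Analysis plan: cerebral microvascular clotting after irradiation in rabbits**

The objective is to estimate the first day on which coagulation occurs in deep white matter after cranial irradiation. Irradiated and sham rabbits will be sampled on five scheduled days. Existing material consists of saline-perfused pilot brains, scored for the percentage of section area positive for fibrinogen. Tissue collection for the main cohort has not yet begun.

Such scores arise from whatever withstands flushing, so mobile early coagula are probably lost and onset appears late. Each day will therefore include unheparinised, unperfused brains, promptly immersed in cold 4% paraformaldehyde. This approach is unvalidated, so we will pilot fixation for rabbit tissue. Because retained plasma stains for fibrinogen, we will count discrete aggregates confirmed by fibrin-specific or platelet staining. Unperfused shams with matched fixation delays will set thresholds. Detectable onset will be the first excess over those shams, analysed per rabbit and reported separately from the first perfusion-resistant deposits.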